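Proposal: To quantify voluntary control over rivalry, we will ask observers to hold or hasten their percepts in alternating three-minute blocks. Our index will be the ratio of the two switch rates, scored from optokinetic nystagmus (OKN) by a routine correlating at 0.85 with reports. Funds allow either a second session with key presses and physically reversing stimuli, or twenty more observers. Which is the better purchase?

Review: A ratio of counts is trustworthy only if no events means no counts. A constant floor of false detections swells a small denominator disproportionately, while missed events take most from the large numerator. Averaging over more people removes neither bias.

Here the hold blocks supply the denominator and the hasten blocks the numerator, so observers would appear to have less control than they do.

Buy the second session. OKN scoring tends to inflate slow rates and deflate fast ones even when it correlates well with reports. Steady false alarms with proportional misses are the likely explanation, though support is limited, and you shouldn't assume that smoothing is erasing the short percepts.

Under each instruction, plot OKN rate against reported rate, and verify the slope h and intercept f with the physical reversals. Compare blinking as well, since extra false detections during hastening could instead exaggerate control. With shared errors, calculate the index as (hasten − f)/(hold − f). With unequal errors, first correct each rate as (rate − f)/h using its own coefficients. Present the raw and corrected indices together.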